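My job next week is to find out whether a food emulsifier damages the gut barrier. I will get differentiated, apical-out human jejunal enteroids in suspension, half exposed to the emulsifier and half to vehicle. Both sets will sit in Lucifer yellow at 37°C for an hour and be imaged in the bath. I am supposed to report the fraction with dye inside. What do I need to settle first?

Can I take a bright interior as a leak? I couldn't with differentiated basal-out jejunal enteroids in suspension, which accumulate this dye while intact. Results on that differ between labs, so with those I would load, wash and check whether the signal stays until EDTA releases it.

Mine are apical-out, though, and those do not accumulate the dye. They exclude it for at least 90 minutes and admit it once EDTA opens their junctions. My hour falls inside that window. I will keep them in dye and count filled enteroids as leaky, as requested.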